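A Toxoplasma parasite glides through a gel. Give one of its kinases a fluorescent protein plus a switchable destruction tag, and fewer parasites glide before you even throw the switch, probably because of the bulk. Destroying the kinase then lowers gliding no further, so you call it dispensable.

Now take a leaf, where two proteins each carry a fragment of a fluorescent protein and glow wherever they meet. If one is a tiny membrane protein, swapping the fragments can make a whole class of organelle go dark, possibly because a targeting signal gets covered.

In both, the protein is present and partly working, while its label has changed exactly what you came to measure. Try that on a new problem.

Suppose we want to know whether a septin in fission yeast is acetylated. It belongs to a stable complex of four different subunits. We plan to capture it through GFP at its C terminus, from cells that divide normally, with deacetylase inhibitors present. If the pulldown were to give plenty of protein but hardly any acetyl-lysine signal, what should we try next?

Once again, a single fusion speaks for the native protein. Normal division reassures us much as the glowing leaf does, while acetylation, like gliding, may have been depressed from the outset. We could end up dismissing a real modification.

For this septin that's a suspicion. But in budding yeast, C-terminal GFP does strongly reduce acetyl signal on the septin Shs1, for unknown reasons. And although a smaller tag helps the parasite, don't count on it here, because even triple HA appears to suppress the Shs1 signal.

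So take the tag off your target and put it on a partner, as one uses Cdc11-GFP to collect native Shs1. Choose a bait that recovers the target well and runs clear of it on the gel. Check by silver stain that the complex survives washing, and identify the target band by mass spectrometry. Then blot it beside the original fusion, dividing each acetyl signal by the amount of target. If the tag was responsible, the untagged band should give the higher value.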